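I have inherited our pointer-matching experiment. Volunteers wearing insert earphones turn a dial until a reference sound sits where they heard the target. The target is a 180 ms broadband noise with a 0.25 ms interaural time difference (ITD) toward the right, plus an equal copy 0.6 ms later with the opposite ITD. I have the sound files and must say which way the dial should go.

My instinct is to use long-term spectra. Phase favors neither side, and the right ear has a notch near 590 Hz, suggesting left. But I need the whole spectrum. With delay D and ITD magnitude T, the right ear's gain is 2|cos(πf(D+T))| and the left's is 2|cos(πf(D−T))|. If D equaled T, all level differences would point left, and so would I. Here they alternate across frequency f, so I predict right, the leading side.

The overlap should contribute, because momentary ITDs tend to favor the lead during envelope rises. To estimate this, I'll pass each ear's mixture through gammatone filters covering 0.2–1.5 kHz, extract Hilbert envelopes and phases, and divide the interaural phase difference by 2πf. I'll standardize each envelope's slope over the overlap to get z, then multiply the ears' weights, 1/(1+exp(−z)). Weighted ITD histograms, averaged across bands and about 100 noise tokens, should lean right, while the unweighted overlap should center near zero.

This mechanism is plausible but unproven, so actual dial settings will need calibrating with listeners.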